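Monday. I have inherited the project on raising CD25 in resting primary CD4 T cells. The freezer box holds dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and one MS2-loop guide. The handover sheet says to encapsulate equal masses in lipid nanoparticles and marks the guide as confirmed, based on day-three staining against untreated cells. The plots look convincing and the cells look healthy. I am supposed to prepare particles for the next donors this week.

I can't call this guide confirmed, since that much MPH might raise CD25 with any guide. Halving it would barely dent the excess. I'll begin around 0.8 : 0.00625 : 1 by mass, dCas9-VP64 : MPH : guide, and order a scrambled MS2-loop control today. With separate particles, I can hold dCas9-VP64 at 80 ng and guide at 100 ng per 100,000 cells while stepping MPH from 100 ng to 0.1 ng and zero. Both guides get every step. I want the least MPH that nearly maximises their difference and leaves scrambled near untreated.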